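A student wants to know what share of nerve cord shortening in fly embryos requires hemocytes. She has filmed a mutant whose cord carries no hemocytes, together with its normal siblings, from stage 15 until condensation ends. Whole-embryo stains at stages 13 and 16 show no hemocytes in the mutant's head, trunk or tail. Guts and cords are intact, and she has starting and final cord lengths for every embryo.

The usual approach attributes the whole shortening deficit to missing hemocytes, which fails when the cells are merely trapped in the head. There they keep depositing collagen IV, so that:

Observed deficit = deficit from absence + damage from trapping.

These mutants have no hemocytes anywhere, even before condensation, so the last term is zero and the ordinary comparison holds. Calculate S = (initial length − final length)/initial length at matched ages. The share retained is S(mutant)/S(sibling), so the share requiring hemocytes is 1 − S(mutant)/S(sibling).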